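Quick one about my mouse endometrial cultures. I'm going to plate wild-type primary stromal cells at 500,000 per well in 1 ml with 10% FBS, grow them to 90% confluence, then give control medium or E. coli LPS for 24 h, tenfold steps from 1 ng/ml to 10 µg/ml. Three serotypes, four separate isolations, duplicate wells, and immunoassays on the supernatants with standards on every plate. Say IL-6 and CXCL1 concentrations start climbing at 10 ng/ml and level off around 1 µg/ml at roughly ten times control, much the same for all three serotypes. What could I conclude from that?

You could conclude that your stromal cultures respond to E. coli LPS with dose-dependent secretion of IL-6 and CXCL1. The lowest effective dose tested is 10 ng/ml, the response is near maximal at 1 µg/ml, and there's no obvious difference between serotypes. That makes 1 µg/ml a sensible dose for a full response in later experiments.

The similarity makes sense because serotypes differ mainly in their O-antigen, while TLR4–MD-2 recognises lipid A, which is largely conserved among E. coli strains. The pattern fits that pathway, although these experiments don't test the receptor itself.

Extra cell growth could raise supernatant concentrations, but cultures starting at 90% confluence can't produce anything like a tenfold difference in cell number in 24 hours. Serum is shared with the controls, and provided your readings fall within the standards, the plateau reflects the cells' maximal response.

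Average the duplicate wells and analyse the four isolations as your replicates. With tenfold steps, describe the detectable response as beginning between 1 and 10 ng/ml.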